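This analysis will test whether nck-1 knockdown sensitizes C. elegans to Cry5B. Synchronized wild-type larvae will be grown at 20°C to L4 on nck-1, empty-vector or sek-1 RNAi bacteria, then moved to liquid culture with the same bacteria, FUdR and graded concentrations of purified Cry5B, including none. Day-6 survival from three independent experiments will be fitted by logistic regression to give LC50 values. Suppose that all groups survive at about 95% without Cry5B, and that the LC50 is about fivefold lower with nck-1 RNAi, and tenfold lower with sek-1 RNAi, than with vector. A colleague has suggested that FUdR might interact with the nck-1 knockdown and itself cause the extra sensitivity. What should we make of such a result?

The result will be read first against its controls. Survival of about 95% without toxin shows that neither knockdown, combined with FUdR and six days in liquid, appreciably kills the worms. The tenfold shift with sek-1 RNAi shows that feeding RNAi worked and that the assay detects loss of a known defence against Cry5B.

FUdR is present at the same concentration in every group, so any general effect on toxin tolerance is already included in the vector LC50. For the colleague's explanation to hold, FUdR would have to act selectively on nck-1 knockdown worms, leave their baseline survival intact, and yet make them succumb to a fifth of the usual toxin concentration. The no-toxin wells cannot formally exclude this, but nothing points towards it. FUdR inhibits thymidylate synthase and mainly affects dividing cells, and it is added at L4, when somatic divisions are largely complete. Cry5B attacks the membranes of nondividing intestinal cells, and NCK-1 is a signalling and actin-regulating adaptor with no obvious connection to thymidine supply. FUdR can alter stress resistance and lifespan in some genotypes, but usually towards protection, and a selective fivefold sensitization would be a large effect to attribute to it. It also prevents progeny and internal hatching from confusing the survival counts, so the suggestion does not justify changing the design or adding a separate experiment.

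We will report each LC50 and its ratio to vector with confidence intervals, accounting for variation between the three experiments. A consistent fivefold shift is well beyond the usual scatter of such assays. We will conclude that nck-1 knockdown sensitizes C. elegans to Cry5B, and that nck-1 is needed for normal defence against the toxin, with a smaller effect than sek-1 knockdown under these conditions.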